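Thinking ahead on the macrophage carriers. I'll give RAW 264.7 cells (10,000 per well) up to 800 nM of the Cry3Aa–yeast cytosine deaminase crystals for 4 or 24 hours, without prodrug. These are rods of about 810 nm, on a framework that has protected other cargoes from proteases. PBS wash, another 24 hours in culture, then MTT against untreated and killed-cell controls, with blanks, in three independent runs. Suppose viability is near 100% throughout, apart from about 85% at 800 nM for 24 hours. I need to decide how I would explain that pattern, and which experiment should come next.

Let's work out the load first. Assuming roughly 90 kDa per fusion protein and 100 µl per well, 800 nM is about 7 µg, or 700 pg offered per seeded cell. That exceeds a cell's own protein content. These rods are readily phagocytosed, and a protease-resistant framework could persist after washing, so a small cost at only the highest dose and longest exposure makes sense.

Could the enzyme be responsible? Without 5-fluorocytosine we make no 5-fluorouracil, and converting the little free cytosine available to uracil should be harmless. Particle burden is much more plausible.

We should also ask whether 85% means that 15% died. MTT reflects cell number and reducing activity together. Losing only about a quarter of a doubling would give this result, as could a modest metabolic shift after phagocytosis or activation by bacterial residues. Those possibilities affect our wording, but hardly suggest serious toxicity.

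We would describe the crystals as well tolerated, with a mild fall in MTT signal at the greatest exposure, probably from accumulated intracellular crystals. The next experiment should compare the fusion with particle-matched Cry3Aa-only crystals at 4 and 24 hours, measuring uptake, cell counts and a dead-cell stain. A similar dip at similar uptake would implicate the particle load, while the counts and stain would separate slower growth from death. If four hours loads the cells adequately, we can take that condition into prodrug-conversion tests.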